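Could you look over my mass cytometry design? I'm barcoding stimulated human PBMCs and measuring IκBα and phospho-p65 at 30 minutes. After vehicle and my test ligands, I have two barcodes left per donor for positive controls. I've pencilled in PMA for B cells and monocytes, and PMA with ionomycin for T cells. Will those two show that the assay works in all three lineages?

Give one barcode to 50 nM PMA and the other to 100 ng/mL ultrapure LPS. Your draft covers lymphocytes twice and leaves monocytes without a dependable control.

PMA by itself should activate NF-κB throughout both the T and B cell populations. The familiar pairing with ionomycin matters for making cytokines, whereas protein kinase C stimulation is enough to engage IκB kinase. Detecting the proteins with metal tags doesn't alter that. Monocytes show no robust PMA response at 30 minutes, but respond strongly to LPS.

1. Stimulate at 37°C and fix promptly at 30 minutes.
2. Use lineage clones that tolerate your fixation and methanol treatment.
3. Compare each lineage with the same donor's vehicle sample, looking for lower IκBα together with higher phospho-p65.
4. Inspect whole distributions, since a uniform shift can overlap the baseline.
5. If a sizeable T cell group fails to move, examine the PMA stock, incubation temperature and fixation.

These expectations rest on limited fluorescence data, so pilot the shift sizes on your instrument before committing samples.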